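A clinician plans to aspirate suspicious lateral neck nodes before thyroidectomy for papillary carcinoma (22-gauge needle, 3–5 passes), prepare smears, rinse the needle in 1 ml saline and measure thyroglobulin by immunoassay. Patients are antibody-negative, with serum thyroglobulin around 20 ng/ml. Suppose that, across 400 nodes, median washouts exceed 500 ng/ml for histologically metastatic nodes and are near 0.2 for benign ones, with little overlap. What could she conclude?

Let's follow the thyroglobulin from the node to the tube. Lymphoid tissue doesn't make it, whereas papillary metastases usually do, storing it in cells, colloid and cyst fluid. The needle collects some, most of the aspirate goes onto the smears, and the residue is diluted into 1 ml. We may lose a little more to the tube wall. Those losses make the number a measure of what remained in the needle, but they can't create a high reading.

What else could enter along the way? Blood brings thyroglobulin at about 20 ng per ml of serum. If we retain roughly 10 μl of serum, we add 0.2 ng to the rinse, which matches the benign median. Even a very bloody 100 μl gives only about 2 ng/ml. To reach 500 ng/ml we would need the thyroglobulin from 25 ml of serum, so blood can explain the background but not the metastatic signal. Passing through the thyroid could add much more, but a lateral node can normally be reached without doing so, and the low benign values argue against it being common.

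Finally, we reach the assay. Antibody interference is unlikely in these patients, and saline matrix effects matter mainly near the detection limit. Extremely concentrated samples could read falsely low through a hook effect, so a suspicious cystic node with a low result deserves dilution. None of this could manufacture a gap of more than 2,500-fold between the medians.

She can conclude that washout thyroglobulin discriminates well between metastatic and benign suspicious lateral nodes in antibody-negative patients, even with the thyroid still present, and that the high values come from thyroid-derived tissue in the node. It is a useful companion to cytology. Her cut-off should come from the full distributions and applies to this assay and rinse volume, and a low value can't entirely exclude a missed or poorly differentiated deposit.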